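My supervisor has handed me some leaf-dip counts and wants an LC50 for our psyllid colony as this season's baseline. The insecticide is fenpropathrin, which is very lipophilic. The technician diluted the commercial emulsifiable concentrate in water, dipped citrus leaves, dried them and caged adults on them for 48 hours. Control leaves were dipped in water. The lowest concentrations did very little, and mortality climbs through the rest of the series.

Counts like these arise when insects pick up a dried deposit and absorb some of it, so they reflect delivery as well as toxicity. That becomes a problem when a pure lipophilic compound is applied without surfactant. It can be fully dissolved and still look inactive, and in that case I would put 0.01% Tween-80 in all doses and controls before trying anything stronger.

These leaves, though, were dipped in a commercial emulsifiable concentrate, which already contains surfactants. I have no reason to repeat the work with Tween, and adding it would change the product whose baseline I was asked to measure. Survival at the lowest concentrations is just the bottom of the curve.

I'll do the ordinary analysis. After confirming that control mortality is under 10%, I'll correct each proportion dead as (T − C)/(1 − C), with T for treated and C for control. Then I'll fit mortality against log concentration and report the 48-hour LC50 as active ingredient, with its confidence interval, the product name and the diluent.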